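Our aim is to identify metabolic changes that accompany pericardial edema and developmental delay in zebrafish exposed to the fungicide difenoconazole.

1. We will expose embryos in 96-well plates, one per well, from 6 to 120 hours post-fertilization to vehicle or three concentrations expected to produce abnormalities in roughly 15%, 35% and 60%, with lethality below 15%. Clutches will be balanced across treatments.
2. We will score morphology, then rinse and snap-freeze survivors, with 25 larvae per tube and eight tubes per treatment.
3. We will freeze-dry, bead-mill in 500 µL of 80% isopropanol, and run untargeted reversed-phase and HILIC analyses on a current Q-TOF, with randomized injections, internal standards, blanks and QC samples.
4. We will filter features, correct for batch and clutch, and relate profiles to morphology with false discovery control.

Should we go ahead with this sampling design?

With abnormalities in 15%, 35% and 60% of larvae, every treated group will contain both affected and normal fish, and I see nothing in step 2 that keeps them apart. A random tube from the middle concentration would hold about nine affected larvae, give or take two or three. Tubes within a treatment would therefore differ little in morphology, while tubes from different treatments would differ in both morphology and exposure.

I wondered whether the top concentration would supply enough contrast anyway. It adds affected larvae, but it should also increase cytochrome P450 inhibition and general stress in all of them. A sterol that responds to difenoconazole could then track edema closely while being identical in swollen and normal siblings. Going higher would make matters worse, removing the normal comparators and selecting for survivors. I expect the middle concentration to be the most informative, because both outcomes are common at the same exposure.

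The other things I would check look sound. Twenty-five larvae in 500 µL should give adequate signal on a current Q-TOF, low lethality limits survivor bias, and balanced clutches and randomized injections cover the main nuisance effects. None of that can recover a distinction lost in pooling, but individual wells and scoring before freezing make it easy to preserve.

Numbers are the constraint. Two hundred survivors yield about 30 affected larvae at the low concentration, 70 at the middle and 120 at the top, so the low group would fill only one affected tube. Before raising hundreds more embryos, I would ask whether a sample needs 25 larvae at all. Nothing in the plan establishes that. A current Q-TOF is sensitive, and extra tissue brings ion suppression and saturation along with signal, so a pool may add few usable features. Even sorted pools would blend mild with severe cases and edema with delay. Single larvae would keep each profile attached to its own morphology, and thirty affected animals would then be ample.

I would change step 2 to one scored larva per tube. Analyze about eight to twelve affected and a similar number of normal larvae per concentration, alongside vehicle siblings, and model edema and delay separately with dose and clutch included. Reserve pooled material for QC.

Laboratories report mixed results on coverage from single larvae, so first compare extracts of one, two and ten spare larvae on your instrument, counting features after blank and reproducibility filtering. Pool only if single animals clearly lose coverage or metabolites you need.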